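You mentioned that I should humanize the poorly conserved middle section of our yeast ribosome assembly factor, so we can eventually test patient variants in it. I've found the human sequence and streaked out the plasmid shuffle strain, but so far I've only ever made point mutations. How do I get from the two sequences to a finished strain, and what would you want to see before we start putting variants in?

I'd have the human segment synthesized, assemble it into the yeast gene on a CEN plasmid, and shuffle that in. Allow about a month.

- Align the two proteins with several other orthologs and compare their AlphaFold models. Put the junctions in conserved flanking residues, outside helices and strands, making sure the segment covers your variants. If it borders a charged motif, such as a lysine and arginine run, whose length differs between species, keep the yeast motif whole and exclude all of the human one, even if the protein's length changes. That avoids altering the motif's charge by accident. Design two or three boundary pairs, since the first may fail.
- Order the fragments codon-optimized for yeast, with 30 bp overlaps. Keep the native promoter and terminator, and use a marker such as LEU2, assuming the covering plasmid is URA3. If you lack an antibody against the retained yeast portion, include a tag that the wild type tolerates.
- Amplify the plasmid outward from the section you're removing, treat with DpnI as for mutagenesis, and join by Gibson assembly. Sequence the whole plasmid.
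- Transform the chimeras alongside wild type, empty vector and a version lacking the middle section. Select without leucine, grow with uracil to allow plasmid loss, then plate on 1 g/l 5-FOA for three to five days at 30 degrees.
- Restreak three independent isolates, and confirm that they need uracil and have lost the yeast segment by PCR.

Before adding variants, I'd want no growth from empty vector, near-normal protein levels, and reproducible growth close to wild type in tenfold spot dilutions at 18, 30 and 37 degrees. Cold often exposes assembly defects. Check a polysome profile or pre-rRNA northern too, because normal growth can hide them.

Above all, the deletion should have a defect that the human segment rescues. Otherwise, a harmless-looking variant tells you nothing. Known pathogenic and benign variants, if available, make the best final calibration.

If the chimeras fail, try a smaller swap or the full human protein, possibly with its human binding partner. A mildly slow strain is still usable, but freeze it immediately and introduce each variant by a fresh shuffle, since suppressors take over quickly.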